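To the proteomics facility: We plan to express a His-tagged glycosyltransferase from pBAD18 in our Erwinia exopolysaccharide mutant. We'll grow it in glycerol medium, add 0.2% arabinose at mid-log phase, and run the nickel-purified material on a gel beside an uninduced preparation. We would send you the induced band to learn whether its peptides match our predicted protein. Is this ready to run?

An uninduced sample always makes us pause, since suppression is seldom total and the remainder can be surprisingly effective. Retinas treated with standard transmission blockers, for example, can keep signalling darkness, probably because some receptors escape the block. In your strain, background expression could put a band in the control lane and fully restore polysaccharide. Induction might also lower polysaccharide to mutant levels, an unexplained effect that can make a correct gene seem not to complement.

Both could happen in your flasks, but they mislead only when the conclusion rests on polysaccharide output or on the difference between cultures. Yours rests on matching peptide spectra to a predicted protein. Those peptides will be the same whatever the neighbouring lane contains, and however slimy the cells are.

Please go ahead as written. Induce at 0.2%, cut out the band with a clean blade, and send it with the predicted sequence.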